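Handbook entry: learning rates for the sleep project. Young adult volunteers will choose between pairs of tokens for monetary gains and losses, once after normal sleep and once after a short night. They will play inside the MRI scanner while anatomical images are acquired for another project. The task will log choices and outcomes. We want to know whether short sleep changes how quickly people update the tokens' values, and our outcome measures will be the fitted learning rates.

The usual approach is to fit a learning model to choices, and its weakness appears when the fitted values are used to say what a brain region represents. In fMRI of young adults learning from gains and losses with confidence ratings, those ratings predict ventromedial prefrontal activity during option viewing better than chosen value does. A claim of value coding there needs both in one regression. This project models only choices, so the usual approach is appropriate.

1. Keep the trials as choice followed by feedback. The model takes no ratings as input, so they would only lengthen the session.
2. Update the chosen token's value as new value = old value + learning rate × (outcome − old value). The learning rate expresses how quickly people update.
3. Convert values to choice probabilities with a softmax rule, and fit each session separately. This lets both learning rate and choice consistency vary with sleep.
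4. Compare learning rates within participants, since each serves as their own control, and report the difference with its uncertainty.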